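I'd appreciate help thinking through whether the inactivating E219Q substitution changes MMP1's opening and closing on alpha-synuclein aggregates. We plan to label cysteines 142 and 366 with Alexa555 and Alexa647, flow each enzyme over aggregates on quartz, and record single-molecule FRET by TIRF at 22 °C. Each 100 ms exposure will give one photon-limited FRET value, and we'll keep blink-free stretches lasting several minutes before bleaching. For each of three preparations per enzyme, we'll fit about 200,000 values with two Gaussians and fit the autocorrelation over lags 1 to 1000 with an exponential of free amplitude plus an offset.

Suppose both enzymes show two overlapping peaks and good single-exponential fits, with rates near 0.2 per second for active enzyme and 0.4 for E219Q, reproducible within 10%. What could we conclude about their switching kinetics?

Let's draw two states, open and closed, with an arrow each way. The autocorrelation decays at the sum of the opening and closing rate constants. Our rates therefore correspond to relaxation times of about 5 seconds for active enzyme and 2.5 seconds for E219Q.

Could photon noise create that difference? It broadens the histogram peaks, but it is essentially independent between frames, so its contribution to the autocovariance sits at lag zero. We start at lag one and leave the amplitude free. A noisier sample will then have a smaller normalised amplitude with the same decay rate. We also never assign individual frames to states, so overlapping peaks do not create false transitions.

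Now we check the time window. The decays span 25 to 50 frames, making exposure blur negligible, and our lags extend to 100 seconds, well into the baseline. Subtracting each trace's mean introduces a bias of roughly twice the relaxation time divided by the trace length, or about 5% for the slower enzyme in a 200-second trace. The offset absorbs much of that, and blinking and bleaching have been excluded. These errors are far too small to produce a twofold difference.

We can conclude that E219Q relaxes between its FRET states about twice as fast as active MMP1 on these aggregates. Under the two-state model that the fits support, its opening and closing rate constants sum to about 0.4 per second, against 0.2. That need not mean both have doubled. To separate them, we multiply the total by the open fraction for the opening rate and by the closed fraction for the closing rate, using the Gaussian areas and carrying through the uncertainty from their overlap.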